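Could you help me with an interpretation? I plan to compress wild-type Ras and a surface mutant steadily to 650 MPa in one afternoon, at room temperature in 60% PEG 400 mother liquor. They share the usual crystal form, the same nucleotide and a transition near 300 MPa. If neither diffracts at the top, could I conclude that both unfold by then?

Both samples would pass through a structural switch with no time to prepare for it. A lattice can lose its order that way while every molecule stays folded, probably because old and new conformers become jumbled together.

In your crystal form, continuous compression past 300 MPa abolishes diffraction, although wild-type Ras can remain folded and ordered at 650 MPa. Blank images would have you blaming protein stability for the effect of your timetable, and could hide a real difference between the variants.

Give each crystal a night well below the transition. Hold it near 200 MPa for 12–16 hours, and don't reject it if diffraction weakens there. A slower crossing or a rest at the top isn't an established substitute. Then recheck the pressure, climb in steps, and judge diffraction at 650 MPa once the cell dimensions stop changing.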